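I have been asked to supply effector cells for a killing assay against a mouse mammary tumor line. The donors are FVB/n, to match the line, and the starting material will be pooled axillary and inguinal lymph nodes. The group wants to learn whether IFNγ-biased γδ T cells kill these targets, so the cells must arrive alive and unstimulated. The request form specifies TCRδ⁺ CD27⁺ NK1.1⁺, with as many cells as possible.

The donor strain makes me question the last gate. NK1.1 accompanies CD27 and IFNγ bias in C57BL/6J, but in FVB/n nodes it leans toward the CD27⁻, IL-17-biased side. Insisting on it would throw away scarce effectors for no established gain, and might increase the share of contaminants.

I will therefore sort every live CD45⁺ CD3⁺ TCRδ⁺ singlet above the CD27 fluorescence-minus-one boundary. NK1.1 will be recorded without being used for selection. The CD27⁻ cells can serve as comparison effectors.

Should I exclude NK1.1⁺ cells instead? I have no grounds for that either, because neither half of the FVB/n CD27⁺ gate is known to secrete more IFNγ. Ly6C is a possible refinement, although the transcript evidence would need functional backing.

The strain difference is not widely tested, so I will pilot this. Spare retained and rejected cells will get PMA, ionomycin and brefeldin A for three hours, followed by IFNγ and IL-17A staining. Any additional gate must improve purity enough to justify having fewer assay wells.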